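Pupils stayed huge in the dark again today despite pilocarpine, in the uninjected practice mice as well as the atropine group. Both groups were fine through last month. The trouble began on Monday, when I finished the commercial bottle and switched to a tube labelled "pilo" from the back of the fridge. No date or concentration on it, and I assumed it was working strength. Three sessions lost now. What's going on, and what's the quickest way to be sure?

The tube is almost certainly the problem. It may be too dilute, degraded or not pilocarpine at all. The failure began with the switch and includes uninjected mice, so atropine cannot explain it. Stop using the tube and get a fresh commercial bottle at your previous strength.

The quickest check takes about half an hour:

- Take an uninjected practice mouse that has had no drops today, and measure its pupil in darkness under infrared.
- Apply the fresh pilocarpine as usual and measure again after 10 to 15 minutes. Clear constriction confirms it well enough, with no need to put the unknown solution in another eye.
- If the pupil stays large, try a mouse that never received the old tube, in case it contained a long-acting dilator. If that also fails, check that the drop stays on the eye, and look for atropine contamination of shared pipettes or gloves.

If a bottle will take days, borrow an in-date one or make 1% pilocarpine hydrochloride (10 mg/mL) in sterile saline, filter sterilise it, and label it with concentration and date.

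Check the exposed eyes for redness or clouding, and flag the three sessions in your records. Test one atropine mouse before resuming that group, since atropine opposes pilocarpine and leaves less margin, even though it worked last month.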